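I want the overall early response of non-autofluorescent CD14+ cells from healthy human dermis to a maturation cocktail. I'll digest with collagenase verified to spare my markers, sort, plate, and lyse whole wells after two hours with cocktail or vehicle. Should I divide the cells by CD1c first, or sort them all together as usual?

Marker clipping is the common fear, but your tested enzyme settles it. Comparing a mixed population in two states can mislead if each harvest captures different members. When mature cells are collected by crawl-out, CD1c− macrophages can stay in the dermis, and their absence imitates maturation. That design needs CD14+CD1c+ cells from both sources, plus your own retention check, as labs differ.

Your harvest has no such filter. Every well starts with the same mixture, two hours allows negligible outgrowth, and whole-well lysis collects stuck and floating cells alike. Splitting would only spend scarce cells on a question you aren't asking. Sort them together, compare cocktail with vehicle, and report the response of the whole CD14+ population.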